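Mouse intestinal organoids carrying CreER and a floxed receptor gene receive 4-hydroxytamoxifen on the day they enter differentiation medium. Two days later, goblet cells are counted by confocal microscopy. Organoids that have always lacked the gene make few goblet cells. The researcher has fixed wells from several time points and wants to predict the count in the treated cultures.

Induction starts excision, excision stops new transcripts, and only turnover or dilution removes existing receptor. Therefore, time of protein loss = induction time + excision delay + clearance time. Cells that commit before then, or escape excision, can become goblet cells even if the receptor is essential.

At each time point, measure the deleted fraction and stain the receptor. Calculate what remains as (deleted-cell intensity − background) / (matched control intensity − background). Predict the null phenotype only if most cells lose the protein before they need it. Otherwise, counts may be normal, and you should induce earlier and measure again.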